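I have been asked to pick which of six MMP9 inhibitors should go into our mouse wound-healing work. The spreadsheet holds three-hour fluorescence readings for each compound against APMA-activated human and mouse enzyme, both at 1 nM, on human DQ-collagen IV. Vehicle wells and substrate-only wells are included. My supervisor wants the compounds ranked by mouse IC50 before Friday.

Any ranking rests on percent inhibition, which is 100 × [1 − (inhibited − blank) / (uninhibited − blank)]. So I must first see whether the mouse vehicle wells exceed the blank. I expect they won't. Human MMP9 digests this human collagen well, but active mouse MMP9 reportedly gives nothing detectable at 1 nM. My denominator would then be noise, and the software could fit meaningless IC50s. The evidence is slim, so I'll inspect our raw readings.

If those wells sit at background, I'll keep the human curves that have a clear signal and redo the mouse arm. I'll start with 1 nM mouse enzyme on 25 µg/ml DQ-gelatin for 30 minutes, confirm by dilution that rate scales with enzyme, and titrate all six compounds. Failure on gelatin too would send me back to activation or stock quality.

For any comparison between species, I'll also run human enzyme on gelatin, starting at 0.25 nM. Friday's ranking will use only assays with clear uninhibited cleavage. None of this tells me what MMP9 digests in a living wound.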